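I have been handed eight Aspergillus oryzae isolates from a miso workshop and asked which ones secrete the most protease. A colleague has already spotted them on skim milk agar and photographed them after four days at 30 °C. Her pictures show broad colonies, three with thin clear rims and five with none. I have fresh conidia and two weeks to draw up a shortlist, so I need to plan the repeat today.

A visible halo is only the part of the cleared agar that the colony has not covered. A. oryzae spreads fast enough to cover it as it forms, so those five rimless isolates could be good secretors. My first thought was to read the plates sooner, but little enzyme would have accumulated. What I need is to stop the colony while the enzyme keeps working. Refrigeration does that, because growth essentially halts while secreted protease goes on diffusing and slowly digesting.

I will spot about 1,000 conidia of each isolate on replicate plates of equal depth. I'll use one batch of medium to keep the nitrogen source constant, and leave out nitrate, which can hide weak producers.

The schedule matters most. The plates get 3 days at 30 °C, after which I mark and photograph the colony edges. Then they all get 7 days at 4 °C, bagged against drying. On day 10, I measure colony diameter C and outer clearing diameter H, and report both with the halo width, (H − C)/2. If I include casein plates, I'll flood them with 0.4 M trichloroacetic acid just before measuring, which precipitates undigested protein and ends the assay.

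These timings rest on thin evidence and I don't know these isolates, so I'll start pilot plates a few days ahead and photograph them in the cold. Colonies should stay at their marks, a known producer should clear beyond its edge, and uninoculated agar should stay opaque. If too little free agar remains, I'll shorten growth and fix that schedule for all eight. Continued spreading at 4 °C would rule this approach out.

My shortlist will be rough. A missing halo won't prove that protease is absent, the cold may favor certain enzymes, and rankings in koji may differ. I'll confirm the leading candidates by assaying supernatants at the workshop's process pH and temperature.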